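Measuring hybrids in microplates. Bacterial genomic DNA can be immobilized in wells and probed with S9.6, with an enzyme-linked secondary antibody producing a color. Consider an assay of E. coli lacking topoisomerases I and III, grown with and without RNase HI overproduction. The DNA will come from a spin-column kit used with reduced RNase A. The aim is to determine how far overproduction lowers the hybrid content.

Treat all samples with RNase III before coating the wells, and score only the absorbance that added RNase H eliminates. To do this, split each preparation, digest one half with RNase III and the other with both enzymes, then purify and coat equal amounts.

S9.6 also binds double-stranded RNA. On blots of such preparations, this RNA can give a strong signal, particularly in the mutant without overproduction. Plates use the same antibody, so paler wells from rescued cells need not mean fewer hybrids. Subtract the double digest from its partner before comparing cultures.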